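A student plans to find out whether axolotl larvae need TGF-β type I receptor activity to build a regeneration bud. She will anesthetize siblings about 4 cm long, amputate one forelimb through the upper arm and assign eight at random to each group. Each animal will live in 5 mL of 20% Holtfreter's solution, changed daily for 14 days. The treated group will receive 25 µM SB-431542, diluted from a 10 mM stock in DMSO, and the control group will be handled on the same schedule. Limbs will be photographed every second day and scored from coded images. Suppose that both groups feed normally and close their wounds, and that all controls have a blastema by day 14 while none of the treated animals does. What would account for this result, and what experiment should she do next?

The obvious reading is that type I receptor signaling is needed to form a blastema but is dispensable for closing the wound. SB-431542 prevents Smad2/3 phosphorylation, and without that signal, stump cells probably fail to gather and proliferate.

Could two weeks in the solvent be responsible, given that the controls are not said to receive it? Diluting 10 mM to 25 µM gives only 0.25% DMSO, a level aquatic larvae generally tolerate. It is very unlikely to abolish regeneration in all eight animals while leaving feeding and healing normal.

The receptor interpretation therefore holds, with the understanding that this drug inhibits the activin and Nodal receptors ALK4 and ALK7 as well as ALK5. She should next find when the signal is needed by treating during days 0 to 2, 2 to 7 or 7 to 14, alongside continuous treatment and matched vehicle groups. Staining for phospho-Smad2 and EdU incorporation would confirm inhibition and test for reduced proliferation, and following limbs after washout would show whether the block is reversible.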